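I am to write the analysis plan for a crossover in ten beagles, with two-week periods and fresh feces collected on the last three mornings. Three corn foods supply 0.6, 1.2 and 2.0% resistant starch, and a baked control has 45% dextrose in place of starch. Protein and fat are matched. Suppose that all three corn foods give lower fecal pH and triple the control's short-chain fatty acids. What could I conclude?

All three comparisons lean on one baseline, and that baseline is made by putting something in as well as taking something out. When a substitute is used in bulk, it can have effects of its own, and these get credited to whatever it replaced.

My substitute is sugar, at nearly half the food. That much dextrose can give dogs diarrhea, probably by drawing water into the intestine, and with it can come high fecal pH, low fatty acids and altered microbiota. Any tolerated food would look prebiotic by comparison. Three doses all winning by the same margin would only make me more suspicious of the control.

So I could not yet claim any benefit of resistant starch. Results differ between labs, and I need to find out whether our own control dogs are unwell. Before opening the fermentation data, I will tabulate stool scores, fecal dry matter, intake and weight change by diet, looking for scores of 3.5–4 on a scale from 1 (liquid) to 5 (hard). If the control causes diarrhea, I will report that as the likely source of the gap and analyze the tolerated corn foods separately. They may barely differ in total fatty acids or microbiota, in which case I will conclude only that no effect was detectable over this narrow range.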